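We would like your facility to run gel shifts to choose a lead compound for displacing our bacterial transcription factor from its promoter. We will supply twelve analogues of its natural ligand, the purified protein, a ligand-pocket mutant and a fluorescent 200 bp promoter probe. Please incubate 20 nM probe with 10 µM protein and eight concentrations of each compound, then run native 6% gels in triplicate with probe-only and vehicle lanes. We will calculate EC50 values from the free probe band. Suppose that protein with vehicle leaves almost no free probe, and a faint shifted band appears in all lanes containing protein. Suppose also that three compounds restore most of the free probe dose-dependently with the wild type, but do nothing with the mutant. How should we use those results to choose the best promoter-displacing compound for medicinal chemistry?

At 10 µM protein and 20 nM probe, there are five hundred protein molecules for every piece of DNA. That is enough for many transcription factors to coat a 200 bp fragment regardless of sequence. The faint shifted band adds to my concern, because if almost all the free probe disappears into a defined complex, that complex should be bright. The missing signal could be quenched, but I think it is more likely smeared along the lane or trapped in the wells as large assemblies.

The mutant helps with other explanations. Assuming it removes free probe as the wild type does, a compound that intercalated into DNA, fluoresced at the probe position or denatured proteins indiscriminately should affect both sets of lanes. I am therefore fairly confident that your three compounds act through the pocket. However, pocket binding could restore free probe by making the protein more soluble or less prone to coating DNA, and the mutant cannot distinguish that from releasing the operator.

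Even if the binding is entirely specific, the protein concentration distorts the ranking. Free probe returns only when most of the protein is occupied, which takes micromolar compound however tightly it binds. Two analogues with a hundredfold difference in affinity could give nearly the same EC50, and a useful one among the other nine could look inactive. Triplicates would simply reproduce that distortion.

I would treat the three as promising pocket ligands, but I would not choose a lead from these EC50 values. We should first titrate the protein down from the low micromolar range, with unlabelled nonspecific DNA present, and find the lowest concentration that puts most of the probe into a discrete band. As a check, that band should disappear with excess unlabelled promoter but survive the same fragment with its operator scrambled. We would then rerun all twelve under those conditions, and you should take forward the compound that most potently converts that specific complex into free probe while leaving the mutant bound.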